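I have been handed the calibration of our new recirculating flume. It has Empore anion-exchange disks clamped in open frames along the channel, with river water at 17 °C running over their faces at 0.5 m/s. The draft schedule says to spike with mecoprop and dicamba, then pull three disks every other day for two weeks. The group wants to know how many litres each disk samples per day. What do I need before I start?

Bare disks of this type can start to lose their structural integrity after about a week in fast river water. A flume gives me no reason to expect otherwise, so half my schedule could produce disks I can barely process. No extract cleanup would rescue those. Open faces collect faster, but I should save them for detection checks lasting one to four days.

I will therefore put a 0.2 µm polyethersulfone membrane over each disk and calibrate the whole frame that way. The one-week limit rests on narrow evidence and its cause is unknown, so I will also mount a few bare spares and see how they handle.

The membranes need a night in methanol and a rinse. The disks get acetone, methanol, water, 1 M sodium hydroxide and water, and must stay wet afterwards. To check recovery, I will elute spiked, dried disks with 10 mL of 9:1 ethyl acetate/acetic acid, evaporating all the acetic acid before methylation. I should watch dicamba, since acids with a pKa near 2 can recover poorly.

I must replace the spiked water before the disks together clear about 10% of it, and measure concentrations on both sides of each change.

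For each herbicide, I will fit the collected mass to M(t) = M∞(1 − exp(−kt)) and find the half-time, ln(2)/k. Regressing mass on time up to that point and dividing the slope by the mean water concentration gives the sampling rate, Rs.

Can we then use C = M/(Rs × t) for a fortnight? I cannot promise that, because even a covered disk may be halfway to equilibrium in six days. I will allow longer only where later points hardly alter the slope, or we would read steady concentrations too low. At every pull, I will log disk condition and compare the triplicates.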